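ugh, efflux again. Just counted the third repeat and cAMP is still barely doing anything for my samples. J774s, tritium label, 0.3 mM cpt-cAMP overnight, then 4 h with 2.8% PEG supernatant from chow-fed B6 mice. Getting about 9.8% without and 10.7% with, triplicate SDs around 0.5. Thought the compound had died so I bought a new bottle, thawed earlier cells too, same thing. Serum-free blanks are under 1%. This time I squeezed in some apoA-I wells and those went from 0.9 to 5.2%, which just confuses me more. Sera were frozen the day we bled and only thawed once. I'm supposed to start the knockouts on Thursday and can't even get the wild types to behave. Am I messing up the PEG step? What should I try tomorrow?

Your PEG step is probably fine, and your wild types look normal. In this assay, expect ABCA1 to add only about one percentage point with B6 serum, much less than with human serum. The nearly sixfold apoA-I response shows that the cells and cAMP work. Mature HDL takes up cholesterol largely through diffusion, SR-BI and ABCG1, keeping both totals high. Mouse serum may also have less lipid-poor acceptor for ABCA1, though that's unproven.

Spend tomorrow planning replication. Your triplicates give a standard error of about 0.4 on a 0.9-point difference, and a genotype effect could be smaller still. Use your pilot variation to choose well and mouse numbers.

If you have labeled cells ready, these are optional checks, with and without cAMP:

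1. Titrate pooled wild-type supernatant at 0.5, 1 and 2.8%. Lower doses may reduce the background.
2. Spike the supernatant with your usual apoA-I dose, alongside apoA-I alone. A larger increment suggests the serum is short of lipid-poor acceptor.
3. If the spike fails, suspect masking by HDL or PEG interference. Include apoA-I with mock PEG solution to separate them.
4. Add human apoB-depleted serum if available, since it usually responds clearly. For both species, use 40 parts 20% PEG to 100 parts serum, wait 20 minutes, and spin at 10,000 g for 30 minutes at 4°C.

I'd go ahead on Thursday, with both genotypes on each plate, apoA-I controls and a pooled reference serum. Run every serum with and without cAMP, and report both totals and their difference, keeping negative values and treating mice as replicates. If ABCA1-specific efflux is your main question, hold the knockout sera until you have enough wells and mice.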